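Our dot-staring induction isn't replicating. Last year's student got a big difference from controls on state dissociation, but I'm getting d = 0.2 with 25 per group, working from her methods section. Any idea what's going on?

My best bet is that last year's estimate was on the high side and yours is noisy. With 25 per group, your 95% interval runs from about -0.35 to 0.75, so the studies may not really conflict. Calculate her interval too, then compare raw means and check that you scored the scale identically.

If your dot group rose less than hers, suspect details that never reached the methods section. Lighting, viewing distance, instructions about blinking and whether the experimenter stays can all matter. So can delay, because the effect fades within minutes. Try ten minutes in a quiet, dim room with phones and watches removed, then give the scale immediately, asking about experiences during the task. Ask afterwards whether they kept staring.

If your controls rose more than hers, their activity is probably too passive, since sitting quietly or watching a nature video alone in dim light can itself produce dissociation. Give them easy puzzles or a factual article in the same lighting as the dot group. Score depersonalization and derealization separately from absorption, which even reading can raise. If baselines are higher instead, compare recruitment.

The quickest way to uncover differences is to get her original script and have her run you through a session, then watch you run one. Pilot any changes on about ten people before restarting, and plan on roughly 64 per group to detect d = 0.5. If the dot still does little, mirror gazing in dim light is a good fallback.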